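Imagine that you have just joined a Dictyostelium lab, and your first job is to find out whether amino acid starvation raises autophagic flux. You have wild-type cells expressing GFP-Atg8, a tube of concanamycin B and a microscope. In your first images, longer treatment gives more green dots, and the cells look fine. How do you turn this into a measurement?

You will be tempted to take the time with the most dots. But the drug disturbs other processes, and the reporter can mark aggregates and other membranes. Neither healthy cells nor a straight accumulation curve proves that autophagy made those dots. For that, you need cells that cannot form autophagosomes.

So first, put the same reporter into a matched atg1 knockout. A leaky mutant will not do.

Second, give both strains drug or vehicle, fed and starved, for 30, 60, 90 and 120 minutes. Aim for about 200 cells per group and time across three independent experiments. Watch viability, because the knockout handles starvation badly.

Third, check the block in parallel cells loaded overnight with FITC-dextran and TRITC-dextran. Neutralized compartments recover green fluorescence and look yellow.

Fourth, for every strain, medium and time, subtract mean puncta per cell in vehicle from the mean in drug. Call that delta. The knockout may start with aggregates, so only its change matters.

Fifth comes the decision that matters most. Your minimum exposure is where lysosomes are impaired and wild-type delta is reproducibly positive. Your maximum is where knockout delta leaves zero, or sooner if counts plateau or cells deteriorate. That ceiling holds even when inhibition is incomplete.

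Sixth, pick one time inside the window for both media. The window can be narrow, so test that exact time. The confidence interval for knockout delta must exclude anything big enough to alter your conclusion. If there is no window, change the dose or drug.

Now compare media using log2(drug mean/vehicle mean) per experiment, where zero means no detectable flux. Report delta and both means too, since higher baselines shrink ratios. Confirm with a different block, such as protease inhibitors, calibrated likewise. Your answer is relative, and it cannot exclude the drug itself inducing real autophagy.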